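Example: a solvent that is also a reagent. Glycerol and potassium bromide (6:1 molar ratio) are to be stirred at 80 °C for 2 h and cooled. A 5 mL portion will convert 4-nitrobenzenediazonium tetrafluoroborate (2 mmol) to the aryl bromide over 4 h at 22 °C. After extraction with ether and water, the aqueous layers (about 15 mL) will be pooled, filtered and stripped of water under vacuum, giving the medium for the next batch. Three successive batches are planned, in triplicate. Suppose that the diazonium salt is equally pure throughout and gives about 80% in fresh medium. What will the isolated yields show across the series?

I'll follow the bromide first, since each batch takes some away. Six moles of glycerol and one of KBr weigh about 670 g, so at a density of roughly 1.35 to 1.4 g/mL, 5 mL holds about 10 mmol of bromide. An 80% yield removes 1.6 mmol as aryl bromide in the ether, while the remaining KBr and the glycerol go into the water and survive stripping. The three batches therefore start with roughly 10, 8.4 and 6.8 mmol, or five, four and nearly three and a half equivalents. Even if product formation competes with side reactions in direct proportion to bromide concentration, that only takes 80% to about 77% and then 73%.

Next I wonder whether potassium tetrafluoroborate builds up enough to interfere. Each run can make about 250 mg, but it dissolves in water at only around 5 mg/mL, and the excess potassium suppresses that further. The pooled layers should carry very roughly 75 mg or less, with the rest removed at the filter. What passes through is a weakly nucleophilic salt whose anion is already present in the starting material, so I can't see it costing much yield.

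Then there is what stripping leaves behind. Glycerol holds water tenaciously, and a little acid from side reactions will remain too. But this diazonium salt hydrolyses slowly at 22 °C and tolerates acid well, while most organic by-products leave in the ether. A few percent of water should mainly thin the medium, and small transfer losses will still leave bromide in excess.

I expect the isolated yields to hold up across all three batches, at about 80% initially and roughly 70 to 80% by the third, with any slight decline possibly comparable to the scatter among triplicates. A longer series would need KBr topping up, but this one should work as planned.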